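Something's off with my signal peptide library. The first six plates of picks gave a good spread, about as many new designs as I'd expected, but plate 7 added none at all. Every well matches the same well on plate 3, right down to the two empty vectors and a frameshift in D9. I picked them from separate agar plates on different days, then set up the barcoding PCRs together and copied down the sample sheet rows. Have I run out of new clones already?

Almost certainly not. You're probably seeing plate 3 twice, because running out of clones would give repeats in scattered positions, never the same frameshift in the same well.

1. Most likely, plate 7's sample sheet rows kept plate 3's barcodes or file paths when you copied them down. Compare the entries with your bench notes, and look for plate 7's intended barcodes among the unassigned reads. If they're there, correct the sheet and demultiplex again.
2. Otherwise, plate 3 probably went in as template twice when you set up the PCRs together. In that case, the duplicate reads will really carry plate 7's barcodes, and you'll need to repeat that PCR from the right plate.

Read counts are a quick clue, since identical counts in every well mean that the same data were processed twice. If both plates physically received the same barcodes, you'd expect mixed wells, so check plate 3 for those too.

If it's still unclear, Sanger sequence D9 and three other wells from both original culture plates. Different sequences confirm a downstream mix-up, while matching ones mean the culture plate was duplicated and needs repicking. Keep plate 7 meanwhile, as it probably holds new designs.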